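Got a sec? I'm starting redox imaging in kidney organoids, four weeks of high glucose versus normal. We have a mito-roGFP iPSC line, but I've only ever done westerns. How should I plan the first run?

Make the first run a small pilot to show that you can read the sensor before committing four weeks to it. You excite roGFP at 405 and 488 nm, collecting at about 500 to 550 nm, and a higher 405/488 ratio means more oxidation. It mainly reports mitochondrial glutathione redox state.

Book a confocal session with someone from your facility, and bring six reporter organoids plus some without the sensor, since tubules autofluoresce at 405 nm. Image live in glass-bottomed dishes and phenol red-free medium, at 37°C with CO2. Start with a 20x objective, sequential excitation and low laser power, at a consistent depth within the outer 50 µm. After a baseline, give some 10 mM DTT and others 1 to 2 mM diamide for 10 to 15 minutes to find the reduced and oxidised limits. You want a clear separation, ideally at least twofold, with no saturated pixels. Then lock the settings. Check older organoids too, because reporters can silence during differentiation.

For the experiment, split each batch after differentiation into 5.5 mM glucose, 25 mM glucose, and 5.5 mM glucose plus 19.5 mM mannitol as an osmotic control. Check your base medium first, as many are already high in glucose, and feed every day or two so the normal group doesn't run out. Image six to eight organoids per group at baseline and weeks one, two and four, in their own glucose concentration and in mixed order. The earlier points protect you if the organoids deteriorate, which is common in long cultures. End each session with DTT and diamide in every group, because prolonged redox disruption can extinguish some sensors. That may not happen with roGFP, but compare only weeks when all groups remain visible and responsive.

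In Fiji, subtract background, outline tubules and calculate their ratios. Average per organoid, and build up to three independent differentiations as your replicates.

If the signal is too weak in whole organoids or fades later, your westerns are a good fallback, so reserve some organoids for week four. Block with NEM before lysis and measure Prx3 dimers on a non-reducing gel.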